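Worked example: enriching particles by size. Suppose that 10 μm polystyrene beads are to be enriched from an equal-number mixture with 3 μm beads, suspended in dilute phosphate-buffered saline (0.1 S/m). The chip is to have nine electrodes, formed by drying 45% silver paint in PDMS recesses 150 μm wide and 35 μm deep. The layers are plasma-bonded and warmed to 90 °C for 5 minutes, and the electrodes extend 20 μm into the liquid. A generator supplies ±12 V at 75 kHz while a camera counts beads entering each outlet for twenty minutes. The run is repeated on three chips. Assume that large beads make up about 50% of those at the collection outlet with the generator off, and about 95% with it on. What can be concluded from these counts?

The silver paint touches saline, so electrode erosion is worth considering. At 75 kHz, however, each half-cycle lasts under 7 microseconds, which limits net electrochemistry, and runs last only twenty minutes. Brief warming to 90 °C mainly dries the paint further. Serious erosion would weaken the field and pull the counts back towards 50%, so it could not create the enrichment seen across three chips.

The counts therefore show voltage-driven enrichment of the large beads, as expected from negative dielectrophoresis, whose force scales with bead volume. Purity rises from 50% to 95%, a 1.9-fold increase, and the ratio of large to small beads rises from 1:1 to about 19:1.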